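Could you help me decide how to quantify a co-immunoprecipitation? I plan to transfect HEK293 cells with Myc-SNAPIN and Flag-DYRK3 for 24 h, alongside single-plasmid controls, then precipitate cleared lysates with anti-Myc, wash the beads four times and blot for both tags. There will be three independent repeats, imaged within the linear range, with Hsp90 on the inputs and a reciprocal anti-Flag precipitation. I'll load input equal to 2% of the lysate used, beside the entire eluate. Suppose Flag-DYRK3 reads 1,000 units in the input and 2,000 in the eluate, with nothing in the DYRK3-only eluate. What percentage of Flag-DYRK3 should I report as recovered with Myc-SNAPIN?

I start with what the blot responds to, which is antibody bound at the position of Flag-DYRK3. Antibody chains shed from the beads, or DYRK3 sticking to the beads or to anti-Myc, could give signal without any association. However, both would also appear in the DYRK3-only eluate. Provided that control's input shows comparable DYRK3 expression, its empty eluate makes them negligible. If there were no association, I would expect the co-transfected eluate to be empty too. Saturation could hide signal, but the imaging is within the linear range.

I also wonder whether overexpression drives an association that the endogenous proteins would not form. It could, and a claim about native binding would need an endogenous precipitation. It does not alter the fraction of tagged protein recovered from these lysates, though, which is the quantity being reported.

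If 2% of the lysate gives 1,000 units, the whole lysate holds 50,000 units, and the entire eluate contains 2,000 of those. I would therefore report that 4% of the Flag-DYRK3 in the cleared lysate was recovered with Myc-SNAPIN. I would call this recovery, since incomplete capture and washing losses can make it lower than the fraction originally bound.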